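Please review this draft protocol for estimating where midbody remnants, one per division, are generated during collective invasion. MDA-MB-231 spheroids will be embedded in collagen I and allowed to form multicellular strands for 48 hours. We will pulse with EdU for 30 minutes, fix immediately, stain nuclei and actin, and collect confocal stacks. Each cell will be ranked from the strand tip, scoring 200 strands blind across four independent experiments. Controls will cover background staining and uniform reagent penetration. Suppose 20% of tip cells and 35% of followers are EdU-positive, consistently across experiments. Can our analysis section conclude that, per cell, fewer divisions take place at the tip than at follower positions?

Your controls address background and poor reagent penetration, and blind scoring across four experiments makes a consistent difference credible. Immediate fixation also leaves little time for labeled cells to move. You could reasonably conclude that tip cells are less often in S phase.

A remnant, however, is generated at abscission. A cell labeled during your pulse must still finish S phase, pass through G2 and mitosis, and complete cytokinesis, which takes hours. MDA-MB-231 cells can exchange leader and follower positions over that period. A cell could replicate its DNA as a follower, move to the tip in G2 and divide there, while your assay would credit its division to a follower position. Findings conflict on whether taking or holding the lead depends on cell-cycle phase, but if it does, this would be a systematic bias that scoring more strands could not remove.

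Even without exchange, the labeled fraction depends on how long S phase lasts. As an illustration, 20% labeling with a 6-hour S phase and 35% with a 10.5-hour S phase both correspond to about 3.3% of cells completing replication per hour. Confinement or mechanical stress at the tip could alter phase durations, and your protocol measures none of them. A fixed mitotic marker would locate division more closely, but would still confound frequency with duration.

The analysis section should therefore not claim fewer divisions at the tip, because there is a real risk that the EdU pattern misrepresents both their rate and their location. Make the primary measurement time-lapse imaging of strands with nuclear and midbody reporters, recording the cell's rank at division and abscission and dividing event counts by the cell-hours observed at each rank. Report the EdU result as S-phase occupancy.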